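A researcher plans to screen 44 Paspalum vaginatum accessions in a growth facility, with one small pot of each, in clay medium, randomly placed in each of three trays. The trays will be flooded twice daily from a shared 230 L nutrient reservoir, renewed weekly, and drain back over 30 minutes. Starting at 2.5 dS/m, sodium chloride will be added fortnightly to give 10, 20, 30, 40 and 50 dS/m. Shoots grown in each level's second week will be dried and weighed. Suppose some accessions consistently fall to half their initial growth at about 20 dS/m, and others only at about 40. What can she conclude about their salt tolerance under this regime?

Expressing each accession's growth relative to its own growth at 2.5 dS/m separates its response to salt from its general vigour. Harvesting only the second week's shoots also allows a week of adjustment after each increase, so the measurement mostly reflects growth at the new level.

The comparison requires that the accessions experience the same salinity. Could larger plants, by drawing more water from small pots, concentrate the salt around their roots and so appear more sensitive? To explain this result, some pots would have to remain about twice as salty as others. Flooding twice daily from one large reservoir, followed by drainage, repeatedly brings every pot back towards the same solution, making such a persistent difference unlikely. Random placement and agreement across three trays also make position a poor explanation.

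Salinity rises with time, so each level includes the effects of earlier exposure and repeated clipping. The halving points therefore belong to this schedule, and need not match those under constant salinity in the field. All accessions share the schedule, however, and this perennial turfgrass regrows readily after clipping when nutrients are renewed. Age alone is unlikely to halve growth in the four weeks between the baseline and 20 dS/m harvests. Three pots each will not reliably rank close neighbours, but a consistent separation of two whole salinity steps is large.

She can conclude that the accessions differ substantially in salt tolerance under this regime. Those that halve their growth only at about 40 dS/m are the more tolerant, withstanding roughly twice the salinity for the same proportional loss of shoot growth.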